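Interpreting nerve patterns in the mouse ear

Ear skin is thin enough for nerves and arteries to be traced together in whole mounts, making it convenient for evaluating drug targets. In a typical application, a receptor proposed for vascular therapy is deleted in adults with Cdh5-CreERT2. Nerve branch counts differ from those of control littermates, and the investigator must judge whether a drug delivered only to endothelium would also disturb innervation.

The knockout alone cannot answer this question. Cdh5-CreERT2 also acts in perineurial cells, the VE-cadherin-expressing covering of cutaneous nerves, and receptor loss there can reshape branching. An endothelium-restricted drug might therefore behave differently. Support is limited to one receptor in young dorsal skin, so the ear requires its own validation.

Begin with a sensitive reporter and the same tamoxifen regimen. In single confocal planes, labeled CD31-negative tubes surrounding neurofilament-positive bundles indicate perineurium. Then isolate cells by reporter fluorescence and determine whether the population expressing Krt19, Slc2a1, Itgb4 and Perp, without Pecam1, normally expresses the receptor and loses it.

If it does, attribution depends on a more selective driver. Delete the receptor with Krt19-CreERT, which spares skin vessels, and compare branching per labeled nerve against reporter controls of the same hair stage. Inspect follicles, which are also targeted. A similar phenotype implicates the sheath, although its absence may reflect sparse recombination. Endothelial attribution requires a line confirmed to leave perineurium intact. Pending these tests, assign the effect to Cdh5-expressing cells.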